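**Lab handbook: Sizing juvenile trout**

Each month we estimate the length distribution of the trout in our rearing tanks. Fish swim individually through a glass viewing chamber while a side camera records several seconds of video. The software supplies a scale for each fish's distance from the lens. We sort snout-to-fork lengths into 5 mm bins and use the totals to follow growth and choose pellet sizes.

1. **Watch the entire passage before measuring.** This matters most, because a fish can look broadside in one frame while heading slightly away. Neighboring frames reveal the turn.

2. **Measure where the body is straight and most nearly perpendicular to the viewing direction.** Image length equals body length × cos(angle from broadside). At 20 degrees, a 100 mm trout reads 94 mm, an error larger than one bin. Averaging more fish cannot cancel it, because turning either way shortens the image.

3. **Score a random batch twice, using the first passable frame and the best one.** For each starting bin, record the share that moves and the mean signed movement with a bootstrap interval. We need this check because the error rate depends on our chamber. Remember that the best frame may itself be slightly angled.

4. **Widen bins that change frequently.** Fewer boundaries mean fewer wrong assignments.

5. **Report lone snapshots in coarse size groups, labeled as probably too short.** Otherwise, readers may mistake swimming direction for slow growth.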